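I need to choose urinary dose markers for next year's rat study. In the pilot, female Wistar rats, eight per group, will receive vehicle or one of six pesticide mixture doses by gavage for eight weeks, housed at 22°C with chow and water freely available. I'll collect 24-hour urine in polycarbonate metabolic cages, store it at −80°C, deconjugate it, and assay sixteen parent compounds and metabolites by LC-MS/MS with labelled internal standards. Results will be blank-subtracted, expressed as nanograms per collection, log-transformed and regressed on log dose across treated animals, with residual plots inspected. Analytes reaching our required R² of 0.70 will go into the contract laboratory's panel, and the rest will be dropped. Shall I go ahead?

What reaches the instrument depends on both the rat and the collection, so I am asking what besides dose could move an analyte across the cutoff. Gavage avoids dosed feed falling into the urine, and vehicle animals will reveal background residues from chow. Labelled standards should cover extraction losses and ion suppression. That leaves urine volume, which enters every result because nanograms per collection is concentration times volume. Does that multiplication remove scatter or add it?

It helps when a rat excretes a set amount into a variable quantity of water, as may hold for polar metabolites. Lipophilic parent compounds, however, can diffuse back across the kidney tubule, so their concentration may barely depend on flow. A rat passing twice the urine would then appear twice as exposed. Measured volume also carries its own error, since urine lost in the cage lowers the amount without necessarily changing the concentration. And with uniform housing and full-day collections, there may be little dilution noise to remove. An analyte could therefore clear 0.70 as a concentration, miss it as an amount and be dropped needlessly.

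Run the pilot, but regress both log concentration and log amount on log dose for each analyte before dropping any. Use concentration unless amount fits convincingly better, apply the 0.70 cutoff to the chosen measure, and specify that measure for next year.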